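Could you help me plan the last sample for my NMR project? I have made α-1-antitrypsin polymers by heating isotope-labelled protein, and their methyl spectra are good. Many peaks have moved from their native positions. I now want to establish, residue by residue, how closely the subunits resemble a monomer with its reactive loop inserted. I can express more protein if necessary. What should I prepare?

Most people would reach for Glu-C, which cleaves without being trapped. However, its P5–P4 cut inserts four fewer residues, shifting methyls around sheet A's base by up to 0.3 ppm and mimicking polymer-specific changes. Cut at P1–P1′ with bovine chymotrypsin instead, and express extra protein, since much becomes covalent complex. Following a pilot, incubate enzyme and antitrypsin at roughly 1:1.5 by moles overnight at 37 °C. Inhibit the protease, recover free cleaved monomer by anion exchange, and record its spectrum under your polymer's exact conditions.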